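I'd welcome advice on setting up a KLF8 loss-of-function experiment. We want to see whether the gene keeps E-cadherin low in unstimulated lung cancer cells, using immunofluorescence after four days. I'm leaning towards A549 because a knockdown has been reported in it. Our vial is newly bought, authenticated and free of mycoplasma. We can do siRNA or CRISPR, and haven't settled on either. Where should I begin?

People often worry first about misidentified or contaminated cells, but your authenticated, clean vial covers that.

What you haven't established is that the thing you mean to remove is there. A report of successful depletion is weak evidence of abundance, because fold changes hide the starting level and a band may belong to a different protein. With an empty target, no silencing method can answer the question. You would probably see E-cadherin stay put and decide that KLF8 doesn't regulate it, or see an off-target shift and decide that it does.

Unfortunately, KLF8 mRNA is barely detectable in unstimulated A549, roughly thirty to several hundred times below TBP when it appears at all, and TBP is itself only a modestly expressed housekeeping gene. So choose the cells before the tool.

Download control samples from several unrelated RNA-seq studies for each lung line you can obtain. Express KLF8 as parts per million of the protein-coding total, and regard values consistently under one as probably unexpressed. Test the best candidates beside your vial by intron-spanning qPCR, including positive, no-reverse-transcriptase and no-template controls. Distrust a Ct in the mid-thirties or about five or more cycles after TBP, and confirm protein with a validated antibody. When a line clearly passes, two independent siRNAs and a rescue construct will suit your four-day assay. Until one does, hold off transfecting.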